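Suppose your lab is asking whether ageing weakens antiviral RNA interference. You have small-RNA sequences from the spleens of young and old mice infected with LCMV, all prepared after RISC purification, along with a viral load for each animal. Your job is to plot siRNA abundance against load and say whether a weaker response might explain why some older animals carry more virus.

Your whole plot depends on what you let count as an siRNA. Infected spleen contains plenty of a 20-nt RNA made of one non-templated G followed by 19 bases from a segment terminus. It probably comes from viral mRNA ends, and cells can make it without Dicer. Its longer relatives fall in your 21–23-nt window, and RISC purification won't remove them. Count by size alone, and you may partly be plotting viral transcription against viral load.

So first, make the G visible. Map 18–32-nt reads to mouse and virus together, with complete termini. Run STAR in local mode, requiring 16 matched bases and a mismatch fraction of at most 0.1. Turn splicing off and set the length-scaled score and match thresholds to zero. The termini resemble each other, so keep multimappers and count each once.

Second, accept up to three soft-clipped bases and include them in length. Otherwise, these reads look one base short.

Third, list the top viral reads by position, strand, length and extra bases.

Fourth, and this matters most, flag terminal reads with that added G at both ends of both segments. Look for a trailing C in reverse-strand records, and check whether your reference includes the base already. Please don't mask the termini, because likely siRNAs gather there too.

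Fifth, count unflagged 21–23-nt reads on both strands, multiply by a million, and divide by host miRNA reads. Then redraw your plot with flagged reads of those lengths included. The evidence for filtering is thin, and you may be discarding some Dicer products, so see whether your conclusion holds both ways.

Finally, look for a peak near 22 nt on each strand. Tally 5′ positions modulo 22 by strand, across each segment and within the terminal 100 nt, making sure no single sequence creates the register. Compare Dicer-deficient material if you can. Spleen may well show no peak, and then your plot describes only candidate siRNA-sized reads.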